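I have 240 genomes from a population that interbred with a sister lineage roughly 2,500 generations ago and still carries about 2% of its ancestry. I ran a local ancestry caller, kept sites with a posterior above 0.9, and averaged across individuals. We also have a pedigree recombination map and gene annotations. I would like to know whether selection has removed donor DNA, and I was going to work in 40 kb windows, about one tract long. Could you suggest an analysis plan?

First find out what resolution your map really has. For ancestry this old and rare, expect callers to agree only weakly at tens to hundreds of kilobases, and well only above several megabases. Averaging 240 genomes cannot restore a short tract missed in every carrier. Tracts are also longer and easier to find where recombination is low, which can turn the ancestry–recombination correlation negative and hide the positive one you expect from purging.

1. Run at least two more callers. For each, calculate frequency from mean posteriors and from calls at several thresholds.
2. Interpolate ancestry and recombination onto an even grid, using genetic distance if you care about timing. Cap extreme rates or log-transform highly variable ones.
3. Apply the maximal overlap Haar wavelet transform to each chromosome, since ordinary windows mix scales. At every position, take half the difference between the means of two adjacent blocks, doubling the block width for each successive scale.
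4. At each scale, calculate the variance as the mean squared coefficient, and the correlation ρ between signals' coefficients. Weight chromosomes containing that scale by length, and jackknife over chromosomes for intervals.
5. Compare the ancestry maps with one another first. This matters most, because it shows which scales you can interpret. There is no universal cutoff.
6. Then compare each with recombination. A scale contributes ρ√(pq) to the overall correlation, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the rest.

Claim selection only where the result survives changes of caller and threshold, check gene density as a confounder, and remember that callers can share errors. At reliable scales, ρ² is a rough lower bound on the fraction of ancestry variance due to selection. Treat negative fine-scale values as suspected artifacts, although the evidence is limited and a real reversal of selection could also produce them.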